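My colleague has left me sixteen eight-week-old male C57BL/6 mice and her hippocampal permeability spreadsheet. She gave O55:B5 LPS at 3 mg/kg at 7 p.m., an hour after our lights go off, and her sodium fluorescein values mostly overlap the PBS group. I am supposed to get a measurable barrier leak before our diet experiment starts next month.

Going up to 5 mg/kg is tempting, but that could buy some leak and cost me mice. There may be no single dose that does this job. I'll go down to 2 mg/kg and give it twice, intraperitoneally at 7 p.m. on Monday and Tuesday, then inject fluorescein at 7 p.m. on Wednesday. I expect reproducible leak, with deaths being rare. Because this doesn't have uniform support across labs, I'll start with part of the cohort and see whether they survive and stand apart from PBS mice on the same schedule.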